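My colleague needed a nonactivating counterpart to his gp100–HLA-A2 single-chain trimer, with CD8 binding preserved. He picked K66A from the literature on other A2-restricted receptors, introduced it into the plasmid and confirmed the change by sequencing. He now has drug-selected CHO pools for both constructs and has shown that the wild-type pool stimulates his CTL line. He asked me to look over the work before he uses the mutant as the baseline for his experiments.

Sequencing does not establish silence. Hotspots transfer poorly between specificities, and CTL can respond to a weakened ligand. K66A may also depress surface expression despite the linked peptide, making any drop in activation ambiguous.

He should build V152E, numbered from the mature heavy chain, in the gp100 trimer and select high-expressing clones matched to wild type. He should accept it only if three-hour cocultures leave CD107a, IFN-γ and TNF all at the level seen with untransfected cells. That check matters because V152E, although the better starting point, has been validated for very few TCRs.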